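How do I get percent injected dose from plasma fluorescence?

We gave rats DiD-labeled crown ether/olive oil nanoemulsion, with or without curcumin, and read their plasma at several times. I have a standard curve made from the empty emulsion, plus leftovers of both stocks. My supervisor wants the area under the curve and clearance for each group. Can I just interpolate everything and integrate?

Give the curcumin emulsion its own standard curve first. Expect it to be dimmer, because curcumin can suppress DiD fluorescence in shared droplets even though their spectra are far apart. Your existing curve would then understate concentration and area, and overstate clearance.

Confirm that the stocks match in oil, cosolvent and processing. Resuspend them, read triplicate twofold water dilutions from neat to 1:16 at 644/665 nm and fixed gain, and calculate R = (loaded − blank)/(empty − blank). There is too little evidence to borrow a correction factor, and dilution need not remove the effect.

Then spike each stock into blank plasma and interpolate each group against its own standards. Percent injected dose is 100 × concentration × plasma volume/dose. Integrate concentration over time, including the terminal tail, and divide the intravenous dose by that area for clearance. This assumes brightness stays constant in circulation, which you can check against fluorine NMR.

Next time, try DiR, which curcumin seems to leave essentially unchanged, and confirm that R matches 1 within batch variation.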